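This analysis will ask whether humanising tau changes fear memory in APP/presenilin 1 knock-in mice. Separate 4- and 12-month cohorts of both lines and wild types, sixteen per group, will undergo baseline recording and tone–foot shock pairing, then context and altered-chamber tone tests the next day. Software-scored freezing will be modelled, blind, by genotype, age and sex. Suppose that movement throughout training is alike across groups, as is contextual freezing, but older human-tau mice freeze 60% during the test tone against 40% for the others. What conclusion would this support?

If this result later proved misleading, the first place I would look is the shock, since mice that find it more painful can learn more fear without having different memory processes. But a difference large enough to add 20 percentage points of freezing should show in shock-evoked movement or post-shock freezing, and would probably raise contextual freezing too. You see neither, so pain sensitivity is an unlikely explanation. The same observations argue against a general tendency to sit still.

The step those comparisons see least well is the tone test itself. The older human-tau mice might freeze more in the altered chamber before the tone starts, which would indicate generalised fear. To explain the result, that difference would have to approach the whole 20 points, despite equal baseline movement and equal freezing in the training context. That isn't the likeliest reading, and you can check it in the pre-tone portion of the recordings.

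Hearing could also escape those controls, because some common backgrounds, including C57BL/6, lose sensitivity with age. However, both comparison groups would need to hear appreciably worse than the human-tau mice at the same age. With a shared background and a loud tone of moderate frequency, there is little reason to expect that, and similar movement during the training tones offers some reassurance. It would deserve a hearing test mainly if the lines differ in background.

Provided your model supports the genotype-by-age interaction, I would conclude that humanising tau in these APP/presenilin 1 mice enhances cued fear at 12 months, measured a day after training, with no detectable change in contextual memory or training behaviour. Because they also exceed wild types, this is a heightened response and not a rescued deficit. It doesn't distinguish stronger consolidation from stronger expression of fear, or show whether the effect requires the APP/presenilin mutations.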